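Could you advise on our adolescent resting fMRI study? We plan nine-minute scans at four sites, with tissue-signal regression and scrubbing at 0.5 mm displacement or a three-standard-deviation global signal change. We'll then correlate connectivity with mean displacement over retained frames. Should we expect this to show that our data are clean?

I'd look at the order of operations: you discard first and assess afterwards. When the discarded share is unusual and differs among samples, the leftovers give a skewed account. In worm extracts made without detergent, a clearing spin removes membrane-bound protein, sometimes more in one strain, so the liquid misreports what the animals contained.

Your pellet holds the biggest movements and signal jumps. Teenagers who lose many frames can therefore have typical mean motion but noisier or biased connectivity. You may well pass, and be more confident than you should be.

Passing on motion is compatible with failing on data loss, and only testing will tell. Site by site, correlate connections with the number of frames scrubbed and the proportion retained too. Build a permutation null for each measure and aim above 95% overlap. Where any falls short, reconsider denoising, exclude corrupted scans and extreme outliers, and recompute everything. If passing takes many exclusions, change the denoising instead.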